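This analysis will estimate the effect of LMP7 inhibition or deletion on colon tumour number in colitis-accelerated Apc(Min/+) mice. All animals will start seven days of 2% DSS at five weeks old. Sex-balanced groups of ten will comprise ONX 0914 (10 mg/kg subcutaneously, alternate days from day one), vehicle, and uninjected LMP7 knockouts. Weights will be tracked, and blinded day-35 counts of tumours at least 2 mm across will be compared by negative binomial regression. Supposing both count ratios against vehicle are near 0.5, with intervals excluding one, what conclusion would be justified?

We will conclude that ONX 0914 treatment and LMP7 deletion each roughly halve the number of colon tumours at least 2 mm across at day 35 in DSS-treated Apc(Min/+) mice. Each ratio will be reported with its confidence interval, since ten animals per group may leave the size of the reduction fairly imprecise.

The counts are blinded, the groups are balanced for sex and receive the same DSS regimen, and negative binomial regression allows for the wide variation in tumour number between mice. The two interventions also support each other. An off-target action of the drug would not explain the knockout result, while developmental differences or the absence of injections in the knockouts would not explain the drug's effect against vehicle. Their agreement makes LMP7 the most likely common cause, although similar ratios will not establish that the effects are equal.

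One might ask whether the reduction is only apparent, with LMP7 loss simply protecting against the colitis we induced. That route is plausible, because LMP7 supports inflammatory cytokine production and both interventions are in place during DSS exposure. It would undermine a claim that LMP7 acts directly in tumour cells, or that inhibition works without inflammation. Our question, however, is its effect on tumour number in colitis-accelerated disease. If milder colitis leads to fewer tumours, those tumours have still been prevented, and that is part of the effect we set out to estimate. We will therefore present the weight curves as a rough indication of colitis severity, but will not adjust the count ratios for weight loss, since doing so could remove part of the treatment effect.

The result will be read as evidence that LMP7 promotes colon tumour development in this inflammation-driven model, and that inhibition begun alongside DSS reduces the resulting tumour burden by about half.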